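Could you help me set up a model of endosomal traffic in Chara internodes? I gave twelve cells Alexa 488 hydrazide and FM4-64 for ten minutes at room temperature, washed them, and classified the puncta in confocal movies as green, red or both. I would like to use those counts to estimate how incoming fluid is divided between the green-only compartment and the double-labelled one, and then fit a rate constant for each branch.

Most people would take the green-only fraction as the branching ratio, but that branch may not exist. The wall probably delivers the dyes to the plasma membrane at different times, so a single pathway can produce differently coloured vesicles. Collect new counts before fitting anything.

1. Chill cells for ten minutes in artificial fresh water.
2. Apply 2 mM Alexa 488 hydrazide and 10 µM FM4-64 together for 45 minutes on ice. This is the essential change, because endocytosis pauses while both cross the wall.
3. Wash ice-cold for at least ten minutes, and confirm that there are no cytoplasmic puncta yet.
4. Chase for about 40 minutes at room temperature, alongside warm-pulsed cells given the same chase.
5. Calculate double-labelled puncta divided by all Alexa-positive puncta for each cell.

If the green-only class nearly vanishes, treat it as a probable staining or detection effect and drop that branch. If it remains, extend cold loading until overlap plateaus and check detection limits before assigning it a rate. The wall explanation is unproven, so some sorting remains possible.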